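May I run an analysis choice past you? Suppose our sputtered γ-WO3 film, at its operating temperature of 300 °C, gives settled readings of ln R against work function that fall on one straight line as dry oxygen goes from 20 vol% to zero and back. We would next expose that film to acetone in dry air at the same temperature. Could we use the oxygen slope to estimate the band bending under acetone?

Yes. Oxygen calibration breaks down when resistance and work function are related non-monotonically, as happens on flame-made, undoped γ-WO3. Your film's series would be straight and reversible at its operating temperature, which is exactly what a reference needs.

Fit the oxygen points to obtain s, the slope of ln R against φ. For each acetone exposure, estimate the band-bending change from dry air as ln(R/R_air)/s. Compare that with the measured Δφ to look for affinity or bulk contributions. Go ahead with your oxygen line.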